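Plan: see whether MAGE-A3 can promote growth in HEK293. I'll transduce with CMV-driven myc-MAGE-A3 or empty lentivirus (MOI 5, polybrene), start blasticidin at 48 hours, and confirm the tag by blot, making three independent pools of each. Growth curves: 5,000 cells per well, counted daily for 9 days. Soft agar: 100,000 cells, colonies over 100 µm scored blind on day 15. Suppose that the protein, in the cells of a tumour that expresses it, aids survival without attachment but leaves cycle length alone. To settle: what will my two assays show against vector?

Lentivirus integrates, so each blasticidin-selected pool will express MAGE-A3 stably from many insertion sites, averaging out clonal quirks. Daily counts on plastic mainly report division rate, since few attached cells die. Soft agar demands that a cell first survive without attachment and then divide enough to make a 100 µm colony.

CMV at MOI 5 could give more protein than a tumour makes. To mislead me, though, the excess would have to add a new activity, such as shortening the cycle, or be toxic enough to mask the survival benefit. MAGE-A3 is often abundant in positive tumours and acts as an adaptor for partners such as TRIM28, whose supply should limit the effect of any surplus. Higher expression may alter the size of the benefit, but I have no particular reason to expect a different kind of effect.

I therefore expect the growth curves to overlap, with the same doubling time, roughly a day, and both flattening if the wells reach confluence. In soft agar, the MAGE-A3 pools should give more colonies over 100 µm on day 15. HEK293 already grows in agar to some extent, so this will be an increase over a real vector background. The gain should be mainly in colony number, with any increase in size reflecting less cell death. That pattern across three pools would mean MAGE-A3 promotes anchorage-independent growth without speeding proliferation on plastic.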